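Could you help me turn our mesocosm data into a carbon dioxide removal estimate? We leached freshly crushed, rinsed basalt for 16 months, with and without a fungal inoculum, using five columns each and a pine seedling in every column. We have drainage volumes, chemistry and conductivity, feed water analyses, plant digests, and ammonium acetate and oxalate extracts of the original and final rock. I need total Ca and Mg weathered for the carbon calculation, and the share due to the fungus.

Most people would add drainage export, plant uptake and the final-minus-original extractable pool. That last term can wreck your budget. Fresh basalt, even rinsed, can be more extractable than weathered basalt, probably because crushing leaves reactive surfaces and fines that later dissolve. The term is really new secondary material minus lost initial extractability. Since extractable pools can be around ten times the mobilized amounts, a modest fall in background could erase your whole signal. Adding the uncorrected final pool would instead count primary rock as weathered.

1. Confirm that all solids were extracted identically. Calculate moles per column as (extract molarity − reagent blank molarity) × extract volume in liters × column dry mass / subsample dry mass.

2. Present original and final acetate-extractable and oxalate-extractable pools together. Label their difference a net change in extractability, and keep it out of the carbon calculation. A negative value would cancel dissolution that really happened.

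3. For each element, sum concentration × drainage volume, subtract inputs, and add plant uptake. Carry this forward as minimum release. Keep the drainage and plant terms visible, because converting release into carbon removal also depends on how much is balanced by bicarbonate.

4. Estimate the fungal effect as the inoculated mean minus the uninoculated mean, with uncertainty from the replicates. Do this separately for release and for each extractable pool. These are relative effects between equally leached columns.

5. Check conductivity for an early pulse, which would fit the loss of highly reactive material. Next time, solids sampled after that pulse might make a better baseline, though this is untested and misses early precipitates.

6. Compare extract element ratios with those of the basalt's minerals and glass, and inspect grain surfaces. Supersaturated drainage is insufficient evidence. Without independent support, call secondary formation unresolved and treat final pools as upper bounds on the secondary material these reagents recover.

No transferable correction factor exists to rescue the subtraction.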